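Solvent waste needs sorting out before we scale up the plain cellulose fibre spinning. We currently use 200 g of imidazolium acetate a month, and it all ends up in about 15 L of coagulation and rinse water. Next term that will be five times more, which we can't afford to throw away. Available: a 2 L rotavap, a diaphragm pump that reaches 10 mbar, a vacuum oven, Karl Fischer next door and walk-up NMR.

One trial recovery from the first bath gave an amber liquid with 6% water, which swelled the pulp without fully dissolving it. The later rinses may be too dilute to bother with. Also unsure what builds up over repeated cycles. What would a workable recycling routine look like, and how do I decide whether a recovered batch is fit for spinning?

Recycle the first bath and dry it harder, since 6% water probably explains the failed dissolution. Amber colour alone doesn't disqualify it.

Evaporating 75 L monthly would take roughly 75 to 100 rotavap hours, so reduce the volume first:

- Rinse countercurrently, using each rinse to replenish the preceding bath. Track concentration by conductivity, and send only the weakest surplus to waste.
- Filter the first bath and evaporate at 60 °C, lowering the pressure from about 100 mbar to full vacuum.
- Finish in shallow layers in the vacuum oven at 80 °C for 24 to 48 hours. Add a small dry nitrogen bleed if drying stalls, because extra heat accelerates decomposition.

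Sugars, their degradation products, alkylimidazoles and salts accumulate, so use deionised water and log the cycles.

As starting criteria, pass a batch when:

- Karl Fischer shows below 1% water, ideally 0.5%.
- Proton NMR gives an acetate to cation ratio within about 5% of fresh solvent, with only minor new peaks.
- A 5 g trial dissolves your usual pulp loading, looks dark between crossed polarisers and draws filaments like fresh dope.

If a dry batch fails, try a small 1:1 blend with fresh solvent, and retire it if that fails too. Redry your amber sample first to test the routine.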